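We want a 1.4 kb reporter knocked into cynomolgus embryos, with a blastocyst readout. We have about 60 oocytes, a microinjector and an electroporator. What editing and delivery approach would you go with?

I'd microinject Cas9 and a DNA donor into zygotes as pronuclei appear, checking from about six hours after ICSI. Electroporation delivers long donors poorly, and two-cell injection, though helpful in mice, seems to lower knock-in in cynos. Use an HMEJ plasmid, with 800 bp arms flanked by guide sites, or a linear donor. For cytoplasmic injection, start around 100 ng/µl Cas9 mRNA, 50 ng/µl guide and 50 to 100 ng/µl donor.

With a linear donor, consider adding CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each) to suppress competing microhomology-mediated end joining. Gains vary by locus, and knockdown needs confirming by RT-qPCR.

Sixty oocytes may yield only 10 to 15 blastocysts, so use one condition and validate it in cyno cells first. Make sure the locus is expressed in blastocysts, and confirm positives across both junctions.

If injection survival is poor, try an AAV6 donor with RNP electroporation, since your insert and arms fit comfortably.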